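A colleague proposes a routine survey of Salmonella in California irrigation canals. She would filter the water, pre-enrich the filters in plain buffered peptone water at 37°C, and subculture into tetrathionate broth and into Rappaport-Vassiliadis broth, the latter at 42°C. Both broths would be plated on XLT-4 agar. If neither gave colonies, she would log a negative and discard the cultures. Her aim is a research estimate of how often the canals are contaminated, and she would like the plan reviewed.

She should test some negatives before discarding them. In southeastern US creek swabs pre-enriched with novobiocin at 42°C, these two broths at 37°C miss Salmonella that direct plating recovers, at a cost that can reach a fifth of positives or more. Her water and conditions differ, and whether they share the problem is an open question. If they do, the canals will look cleaner than they are.

At biosafety level 2, she should streak about 30–60 broth-negative pre-enrichments straight onto XLT-4, including some from low-recovery months, and incubate at 37°C for 24–48 hours. A blank and a Salmonella-spiked pre-enrichment should be stored and plated alongside, with the exercise repeated if either fails. Suspect colonies need purification and antiserum agglutination, plus PCR or mass spectrometry when unclear.

Finding nothing would put the likely rescue below roughly 5–10% of negatives. She should then test more if positives are scarce, or else carry on and recheck if recovery falls. If even one sample confirms, she should inspect broth temperatures and media lots and make the direct plate permanent.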